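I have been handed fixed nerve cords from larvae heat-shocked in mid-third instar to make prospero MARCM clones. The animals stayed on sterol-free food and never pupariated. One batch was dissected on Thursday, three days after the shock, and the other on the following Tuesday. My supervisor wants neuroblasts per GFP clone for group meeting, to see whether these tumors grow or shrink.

Many late-induced prospero neuroblasts lose GFP after a week or so in such larvae, becoming quiescent-like while staying Miranda-positive. Tuesday's batch could therefore look depleted with its cells still there. I will stain both batches for Miranda, hide the green channel, and trace each connected mass of extra neuroblasts through the stack, omitting the solitary ones seen in matched controls. Only after counting will I reveal GFP and record the labelled share. Treating a mass as a clone is unproven, so I will check that both counts agree in Thursday's young clones.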